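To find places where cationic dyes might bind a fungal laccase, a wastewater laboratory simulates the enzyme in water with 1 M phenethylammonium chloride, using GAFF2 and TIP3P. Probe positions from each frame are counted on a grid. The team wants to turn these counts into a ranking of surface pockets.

Give the probes mutually repulsive ring centres if a pilot shows persistent stacking. Grid counts reflect both pocket affinity and free probe concentration. Molar salt screens charge over roughly 3 Å, so even cations can stack, depleting free probes and distorting counts. Stacked centres lie 3.5–6 Å apart, so the penalty belongs there. Uncharged central dummy atoms, interacting only with each other, supply it through U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], with Rmin = 12 Å and ε = 0.0001 kcal/mol. These are starting values borrowed from another probe, so check that mixing becomes even.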